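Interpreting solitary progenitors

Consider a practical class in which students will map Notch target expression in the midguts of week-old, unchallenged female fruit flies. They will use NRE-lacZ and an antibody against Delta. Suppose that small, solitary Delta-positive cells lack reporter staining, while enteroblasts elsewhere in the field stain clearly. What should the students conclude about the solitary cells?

These are reporter-negative stem cells, which does not establish that Notch is off. Midgut stem cells can express Notch targets weakly without activating NRE-lacZ detectably.

To reveal this expression, substitute E(spl)mβ-lacZ and retain the Delta stain. Enteroblasts label strongly and stem cells faintly. Check the faint label against reporter-free tissue at matching settings, then verify that Notch RNAi eliminates it. Its intensity should not be taken as a gauge of graded or ongoing signalling. When both checks succeed, record the cells as showing Notch-dependent expression.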